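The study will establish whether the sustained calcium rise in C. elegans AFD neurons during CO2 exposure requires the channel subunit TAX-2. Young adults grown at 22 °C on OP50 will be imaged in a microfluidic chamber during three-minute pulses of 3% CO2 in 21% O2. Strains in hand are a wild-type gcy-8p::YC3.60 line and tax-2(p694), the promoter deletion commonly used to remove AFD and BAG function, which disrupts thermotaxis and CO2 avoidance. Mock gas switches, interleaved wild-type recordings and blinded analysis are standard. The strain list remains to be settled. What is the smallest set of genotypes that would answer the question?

The smallest adequate set is one that can be interpreted whether the sustained rise disappears or persists. Wild type against tax-2(p694) is attractive because the mutant is in hand, and loss of the response would support a requirement. Persistence would be harder to read. The deletion removes upstream sequence but leaves most of the coding region, and the gene still functions in several other neurons. Defective thermotaxis and CO2 avoidance show that signalling is impaired, without showing that AFD contains no TAX-2. A small residual current, integrated over three minutes, might raise calcium substantially while failing to support behaviour. A coding null removes that ambiguity without adding a genotype.

Site of action is a separate consideration. Either mutation also affects BAG and other sensory neurons, so a lost AFD response could be indirect. The stated question, however, is whether the rise requires TAX-2. Rescue in AFD or a synaptic release mutant would establish where it acts, and neither is needed for that narrower claim. Likewise, a tax-4 mutant would test the partner subunit, which can form channels on its own, and could not substitute.

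The reporter deserves attention because gcy-8 expression depends partly on signalling through this channel. Mutant neurons may therefore be dim. Ratiometric imaging tolerates differences in expression, but only while both emission signals remain well above background. Flow and temperature artefacts, relevant in so thermosensitive a neuron, are reasonably covered by the mock switches and interleaved recordings.

The study will use two genotypes: the existing wild-type reporter line and a complete tax-2 coding deletion made in that line, which keeps the transgene and background matched. The p694 strain will be omitted. As the one precaution, adequate AFD fluorescence in both channels will be confirmed in the mutant before recordings begin. Residual function in p694 is only a possibility, but confidence is high that the null comparison will be interpretable in either direction.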